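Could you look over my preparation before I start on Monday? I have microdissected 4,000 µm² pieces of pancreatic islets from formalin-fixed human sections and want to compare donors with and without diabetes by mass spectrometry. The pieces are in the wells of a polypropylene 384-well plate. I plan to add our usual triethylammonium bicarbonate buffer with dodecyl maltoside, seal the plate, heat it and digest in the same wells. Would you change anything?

At such low inputs, recovery depends heavily on the surface that the liquid touches. When fixed tissue is processed in a droplet hanging from Teflon, adsorption is probably minimal, and dodecyl maltoside can lower identifications. Your islets will be extracted and digested against polypropylene, which readily binds proteins and peptides. The detergent has a useful job there, so keep it.

1. Use your established buffer, volume and detergent concentration for every donor.
2. Spin the plate briefly so that the liquid covers the tissue, and seal it well.
3. Heat and digest in the same wells on your normal schedule, avoiding extra transfers.
4. Spread both donor groups across the plate and randomise the injection order.
5. Include reagent and empty-membrane blanks, since background matters with pieces this small.

Detergent effects are not consistent from lab to lab, so run a few spare islet pieces first and check that identifications and reproducibility match what you normally get. If they do, go ahead as planned.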